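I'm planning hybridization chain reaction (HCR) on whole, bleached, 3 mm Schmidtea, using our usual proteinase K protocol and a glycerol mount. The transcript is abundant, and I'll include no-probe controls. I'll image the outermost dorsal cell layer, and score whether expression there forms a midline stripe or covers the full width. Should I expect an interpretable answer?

Autofluorescence is what most people would query, but your no-probe controls will reveal it. Your use of intact animals brings another issue to mind, because a treatment can miss whatever is sheltered from it. Bacterial DNA slips through cleanup of sputum RNA, probably because it stays inside unbroken bacteria.

Tissue probably shelters a planarian's deep cells too. For counting those, DEEP-Clear S1 after bleaching, for 30 minutes at 37°C, is better than proteinase K, since it raises brightness as well as penetration.

Your animals may well have dim interiors, but that can only mislead someone who scores the interior. Every cell in your comparison lies at the surface, whether at the midline or the margin. So yes, expect to distinguish a stripe from broad expression. Run your usual protocol, mount in glycerol as planned, and score the dorsal layer against your controls.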